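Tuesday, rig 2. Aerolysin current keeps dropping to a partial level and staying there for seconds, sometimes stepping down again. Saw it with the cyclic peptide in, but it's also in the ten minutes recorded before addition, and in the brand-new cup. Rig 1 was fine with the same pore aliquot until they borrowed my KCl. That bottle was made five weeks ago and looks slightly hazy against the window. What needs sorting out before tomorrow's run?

The KCl needs replacing. It's almost certainly contaminated, probably with microbial growth given the age and haze. The blocks appear before the peptide goes in, survive a new cup and followed my bottle to rig 1, where the same pore aliquot had been fine.

Today I'll take that bottle out of use, tell the rig 1 users and make fresh buffered KCl from solid and ultrapure water in clean glassware. I'll check the pH, filter at 0.22 µm and refrigerate it in sterile 50 mL aliquots. The buffer stock should be fresh too, in case that was the source. Refiltering the old bottle won't do, since small molecules released by microbes pass straight through and can still block the pore.

Everything it touched on both rigs needs cleaning. Cups and chambers get the usual detergent wash, plenty of ultrapure water and an ethanol rinse where the plastic tolerates it. I'll replace syringes, tubing and any agar bridges, and rinse and rechloride the electrodes. Any peptide or aerolysin dilutions made in that KCl must go as well, or I'll put the contamination straight back.

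Tomorrow I'll let an aliquot reach room temperature, check the bare bilayer, then record a single pore for 15 minutes at the usual voltage with no peptide. If the open level holds, I can go ahead. If the steps persist, I'll try rig 1's original buffer, if any remains, or another lab's in a clean cup. A quiet trace then points to my water, salt or buffer stock. If it still steps, I'll look for carryover, then try a lower voltage and a fresh pore aliquot, since aerolysin can gate by itself at higher voltages.

I also need to flag every recording made with that bottle and check the pre-addition baselines to see when this began. Today's long blocks can't be counted as peptide events. From now on, I'll date the aliquots and open a new one each day.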